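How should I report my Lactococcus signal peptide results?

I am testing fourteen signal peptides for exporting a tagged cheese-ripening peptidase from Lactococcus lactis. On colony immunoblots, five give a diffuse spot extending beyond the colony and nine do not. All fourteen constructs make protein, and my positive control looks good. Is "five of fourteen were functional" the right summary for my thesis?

Those spots form as protein leaves the cells, spreads and binds to the membrane. Where too little accumulates, you see nothing, even from a working signal peptide. So far you have five apparent positives and nine unknowns.

Take all nine into broth, along with your positive control and a version without a signal peptide. Spin down exponentially growing cells, concentrate the supernatant around 25 times relative to the pellet, and run a western on both. Probe each culture for a cytoplasmic protein too, since lysed cells release peptidase regardless of its signal peptide.

Then ask how much of the total got out. Measure unsaturated bands and work out (S/c)/(S/c + P), with S for supernatant and P for pellet. If the lanes represent 2.5 mL and 0.1 mL of culture respectively, c is 25. This matters because a heavily produced enzyme can leave a wisp in concentrated medium through background leakage alone.

There is no universal pass mark, so look for a share clearly above the version without a signal peptide. Report lysed cultures as inconclusive, and state which test supports each conclusion.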